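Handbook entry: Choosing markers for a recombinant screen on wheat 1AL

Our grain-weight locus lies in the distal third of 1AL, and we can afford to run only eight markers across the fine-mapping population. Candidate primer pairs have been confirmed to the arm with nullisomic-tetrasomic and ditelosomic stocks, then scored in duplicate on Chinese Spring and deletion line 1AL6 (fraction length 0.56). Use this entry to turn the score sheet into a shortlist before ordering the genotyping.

1. Keep markers that amplify in 1AL6, labeled "1AL, bin unresolved". This line retains some markers from the distal 0.61–1.00 bin, so discarding them could cost you the closest flanking marker. Cytology measures the shortened chromosome, but PCR finds sequence anywhere in the genome, and neither duplicates nor arm controls expose the difference.
2. Score every candidate on 1AL1 (0.17) and 1AL3 (0.61), because these lines supply the boundaries. Include several known distal markers spread along the arm, since one alone can miss retained sequence.
3. Check that losses nest. Anything absent from 1AL3 must be absent from lines retaining less arm. Drop the breakpoint of any line that reproducibly violates this for several markers.
4. Shortlist markers absent from both 1AL1 and 1AL3, because they lie in 0.61–1.00. Presence in 1AL3 alone means 0.17–0.61, and presence in both means centromere to 0.17.
5. Space your eight using linkage or synteny. Markers missing from 1AL6 need not be neighbors.

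Evidence on 1AL6 is limited and other seed lots may differ, so run ours beside 1AL3.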